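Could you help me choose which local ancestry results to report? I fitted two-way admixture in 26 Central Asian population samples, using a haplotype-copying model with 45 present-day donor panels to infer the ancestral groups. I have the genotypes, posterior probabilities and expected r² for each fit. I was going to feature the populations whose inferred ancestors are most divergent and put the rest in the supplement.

Before choosing, measure whether your donors can tell those ancestors apart. A panel equally related to both offers little help, however divergent they are. Source Fst can therefore be nearly unrelated to expected accuracy across real populations.

Rebuild sources a and b from the most probable segment assignments, leaving out fits with hardly any minor ancestry. Estimate Weir–Cockerham Fst (F) between them and against each panel p, using per-site counts and dividing summed numerators by summed denominators. Then average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over your 45 panels. This is the panel contrast, Rst.

Feature fits that rank well on both Rst and expected r². If both are low, suspect the donors. If only accuracy is low, consider old or very lopsided admixture.

For the lowest Rst values, see whether both sources share their closest panel, and check dates with another method. Rst is a modest indicator with thin supporting evidence and no accepted threshold. Expected r² can also flatter a fit, so test it on simulations with the true sources excluded as donors.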